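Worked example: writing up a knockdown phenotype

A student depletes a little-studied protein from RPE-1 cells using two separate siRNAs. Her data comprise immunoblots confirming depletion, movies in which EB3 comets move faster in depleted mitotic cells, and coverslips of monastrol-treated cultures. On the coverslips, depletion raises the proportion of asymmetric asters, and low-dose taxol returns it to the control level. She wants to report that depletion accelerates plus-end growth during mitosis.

Begin by asking which observation establishes the direction of the change. Trouble arises when aster shape is the only evidence, because taxol-sensitive asymmetry can follow the loss of either a promoter or an inhibitor of assembly. Support for that caution is narrow and laboratories differ, so it should be checked against an independent measurement in each system.

This student already has that measurement. EB3 marks growing plus ends, and she recorded the comets in mitosis, the stage that her claim concerns. The conventional reading of the asters therefore stands, and she can write up the work.

She should present comet speeds first, summarised per cell for the control and each siRNA. The proportion of asymmetric asters, with and without taxol, follows as supporting evidence. A suitable sentence is: "Depletion increased mitotic plus-end growth speed and, consistent with this, caused aster asymmetry that was reversed by low-dose taxol." Because she is describing what depletion does in cells, she needs no experiments with purified protein to justify it.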